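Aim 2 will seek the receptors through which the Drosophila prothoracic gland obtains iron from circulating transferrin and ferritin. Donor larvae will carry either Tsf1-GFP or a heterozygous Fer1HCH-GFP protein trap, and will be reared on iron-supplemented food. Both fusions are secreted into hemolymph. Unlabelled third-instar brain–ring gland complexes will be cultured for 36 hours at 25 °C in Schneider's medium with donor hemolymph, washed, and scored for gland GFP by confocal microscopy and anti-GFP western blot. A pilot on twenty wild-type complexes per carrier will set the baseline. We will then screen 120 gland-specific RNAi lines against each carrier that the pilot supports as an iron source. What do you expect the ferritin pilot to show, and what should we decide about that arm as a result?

Both readouts detect the GFP attached to a ferritin subunit. Neither detects iron, and neither sees untagged ferritin, so the pilot really asks whether the gland accumulates cages decorated with GFP.

Secreted fly ferritin is a cage of about twelve heavy and twelve light chains. The trap puts GFP near the heavy chain's amino terminus, which faces outward, where a receptor would have to bind. Heterozygosity sounds protective, but the two alleles' products mix during assembly. With equal contributions, a typical cage would carry about six GFPs. The brightest cages would be the most obstructed, while any untagged ones could compete for uptake invisibly. Secretion shows that the fusion can leave a cell, and donor viability shows that enough ferritin function remains, but neither establishes recognition by the gland. Tsf1 carries just one tag per molecule, so its success would not validate the ferritin probe.

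Poor supply seems a lesser concern, since iron feeding should raise ferritin production. Lysosomal acidity and proteolysis could erase some signal, although continuous exposure should leave a pool in transit, and the blot can detect quenched GFP. In the other direction, autofluorescence would not produce a band of the right size, and ferritin stuck to the gland's sheath should be recognisable in optical sections. Adhering haemocytes could contribute a band without any gland uptake, but imaging would expose that as well. A misleading negative therefore worries me most, because the stated rule would turn a probe failure into a conclusion about iron supply.

I expect little or no convincing GFP inside the gland in the ferritin pilot, even if native ferritin is an iron source. We should hold the 120-line ferritin screen but keep the arm, and base its fate on one test: supply purified, untagged fly ferritin loaded with iron-57 and measure isotope enrichment in dissected ring glands, against the preparation's protein-free filtrate as the control for released iron. I am only moderately confident of the forecast, since obstruction is a structural inference, but very sure that absent GFP would not exclude ferritin.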